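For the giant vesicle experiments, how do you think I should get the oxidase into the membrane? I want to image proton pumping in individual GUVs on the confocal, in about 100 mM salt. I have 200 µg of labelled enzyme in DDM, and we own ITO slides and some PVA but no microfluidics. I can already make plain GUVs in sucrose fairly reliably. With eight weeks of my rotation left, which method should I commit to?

I would commit to making the GUVs first and delivering the oxidase by charge-mediated fusion of small proteoliposomes. It builds on what you can already do, never dries the enzyme, and needs only about 10 to 20 µg per reconstitution.

Reconstitute into 100 nm DOPC liposomes containing about 30% DOTAP, at a few enzymes per vesicle, and remove detergent thoroughly. Check oxygen consumption, bearing in mind that cationic lipid can depress activity until fusion. Make the GUVs from DOPC with about 30% DOPG and a trace of biotinylated lipid, in lightly buffered sucrose containing 0.1 to 0.5 mM pyranine. Use ITO first, and PVA if yields are poor or you need salt inside.

Salt screens the attraction, so fuse for 15 to 30 minutes in less than about 20 mM salt, then exchange into your 100 mM buffer, matching osmolarity throughout. Tethering the GUVs to streptavidin on a passivated coverslip lets you wash away dye and unfused vesicles. Assuming yours is a quinol oxidase, start pumping with 2 mM DTT and 20 µM Q1, image pyranine with 405 and 458 or 488 nm excitation, and finish with nigericin. Include potassium on both sides and valinomycin so that membrane potential does not stall pumping.

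A fluorescent rim can mean docking alone, so look for smooth, mobile enzyme label and a pH change that the ionophore reverses. Allow two weeks for active proteoliposomes and two for fusion. If there is no pumping by then, partially dehydrate DOTAP-free proteoliposomes on PVA with a little trehalose and swell them in your salt buffer. That costs some activity, so keep half the enzyme in reserve.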